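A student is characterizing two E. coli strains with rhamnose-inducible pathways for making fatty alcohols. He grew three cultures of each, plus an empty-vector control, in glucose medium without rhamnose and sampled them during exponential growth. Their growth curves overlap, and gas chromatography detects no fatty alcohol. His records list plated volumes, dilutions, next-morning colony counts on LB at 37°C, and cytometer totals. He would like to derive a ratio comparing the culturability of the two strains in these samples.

Begin with what lands on the agar. A sample containing M cells/mL, diluted to a fraction D and spread in a volume V, delivers an average of MDV cells.

Each cell has some probability p of eventually founding a colony. This is the culturable fraction, and it makes the expected final count pMDV.

A colony is recorded only once it is large enough to see. Writing g(t) for the proportion visible at time t gives

C(t) = pMDV × g(t).

Define the measured quantity q = C(t) / (MDV). For strains A and B,

qA / qB = (pA / pB) × (gA / gB).

The measured ratio thus equals the desired ratio whenever the two visibility terms match. They can differ greatly after product formation has injured the cells, because one strain may take days longer to recover than another. In that circumstance, one counts daily until both totals are steady, which brings both terms to one.

This student's cultures were never induced. They contain no detectable product and grow like the control, so that source of delay is absent. Healthy exponential E. coli form visible colonies overnight on LB at 37°C. Both visibility terms are already close to one, and his recorded counts are sufficient.

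The calculation proceeds as usual:

1. Select plates bearing about 30–300 colonies for each culture.
2. Compute CFU/mL = C / (DV), with V in milliliters.
3. Divide by that culture's M to estimate p.
4. Confirm that the empty-vector control is near one CFU per cell, as a check on dilution and cell counting.
5. Average ln(p) across each strain's three cultures, subtract B's mean from A's, and exponentiate to obtain the ratio.
6. Calculate a two-sample t interval for that difference and exponentiate its limits.

The result compares the strains in their uninduced state and requires no additional plate readings.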